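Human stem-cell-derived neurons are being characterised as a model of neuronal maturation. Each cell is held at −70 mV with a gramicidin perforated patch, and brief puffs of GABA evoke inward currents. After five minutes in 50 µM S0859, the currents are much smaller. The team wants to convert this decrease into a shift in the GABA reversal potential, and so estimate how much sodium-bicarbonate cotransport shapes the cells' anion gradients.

Begin with what generates each response: I = g(V − E_GABA). At one voltage, it follows that

I_drug/I_baseline = (g_drug/g_baseline) × (V − E_drug)/(V − E_baseline).

Converting amplitude into a reversal shift assumes that the first factor equals one. Yet 50 µM S0859 can drive postsynaptic GABA-A responses to nearly zero within minutes, even as glutamatergic currents persist. The current could therefore shrink with no gradient change at all. Evidence for this action is sparse, so its size in these neurons must be measured.

Two unknowns require several voltages. In tetrodotoxin, evoke currents with 30 µM isoguvacine before, during and after treatment, using whole-cell recording with defined chloride and strongly buffered pH. The fitted slope gives g, and the zero crossing gives E_GABA. Gradient changes mainly move the crossing, whereas receptor inhibition flattens the line. The blocked fraction is 1 − g_drug/g_baseline, judged against vehicle rundown.

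As g approaches zero, the crossing becomes unmeasurable. The better route is then transporter knockdown, verified by pH recovery. Infer transporter involvement only if perforated-patch recordings show that this shifts E_GABA while conductance is preserved.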